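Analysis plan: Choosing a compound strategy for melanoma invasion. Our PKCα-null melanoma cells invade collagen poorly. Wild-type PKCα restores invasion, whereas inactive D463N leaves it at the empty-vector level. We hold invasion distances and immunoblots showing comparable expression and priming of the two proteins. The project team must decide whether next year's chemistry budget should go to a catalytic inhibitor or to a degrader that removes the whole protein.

Rationale. The choice depends on whether invasion needs catalysis, which D463N alone cannot establish. Although primed, it binds ATP over 1,000-fold more weakly than wild type and may also lack conformation-dependent functions. The equally inactive D463H loses about 100-fold in affinity and tends to mimic or exaggerate wild type. Adding D463H is therefore our priority.

Binding. We will measure ATP and ADP affinity for all three proteins by microscale thermophoresis, with 50–100 nM labeled full-length protein in 10 mM MgCl₂. Nucleotides will be diluted twofold from millimolar concentrations, and unsaturated curves will yield lower bounds on Kd. A single-concentration thermal shift will not substitute, since nucleotides stabilize both mutants.

Occupancy. Ignoring ADP competition, we will calculate the ATP-bound fraction as [ATP]/([ATP] + Kd).

Regulation. After 0, 4, and 24 hours of 500 nM PMA, we will quantify dephosphorylation, degradation, and partitioning in 1% Triton X-100. The mutant closest to wild type will carry the most weight.

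Function. We will compare invasion across empty vector, wild type, and both mutants, with protein levels matched.

Decision rules. Rescue by either mutant will mean catalysis is dispensable in that setting and will favor the degrader. Because D463H is a gain-of-function allele that might bypass a normal requirement, we will first check whether it exceeds wild type at endogenous expression. Failure of both mutants, with at least one regulated almost normally, will favor the inhibitor. We will corroborate that outcome by acute inhibition, recognizing that ATP-competitive compounds also change conformation. If both fail and both are abnormally regulated, the choice stays open.

Limitations. Laboratories disagree about these alleles, and the cellular evidence rests largely on overexpression in one glioma line. ATP occupancy remains only a plausible explanation. Whoever runs this analysis should verify the difference in our melanoma cells before funds are committed.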